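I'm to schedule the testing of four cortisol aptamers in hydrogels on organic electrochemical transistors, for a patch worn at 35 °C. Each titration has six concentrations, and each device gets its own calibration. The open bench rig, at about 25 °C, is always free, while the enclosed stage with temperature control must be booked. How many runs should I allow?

Device variation is the obvious concern, but individual calibration covers it. What bothers me is that I'd be choosing by a downstream effect, and a sound candidate can fail to produce one. In plant roots, a lipid can rise sharply while its fluorescent probe never moves to the membrane, possibly because the lipid turns over too fast.

My downstream effect is probably a change in the DNA layer's thickness, as cortisol adds no charge. An aptamer can bind silently at 25 °C, or respond in opposite directions there and on skin. More bench replicates would only make me surer of the wrong choice.

So I'll book the stage for 18, 21, 25, 30, 35 and 37 °C. Four aptamers and a nonbinding strand, in triplicate, make 90 titrations, each taking about 90 minutes plus baseline settling. I'll keep responders of either sign, and take the working direction and calibration from 35 °C in the patch's medium.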